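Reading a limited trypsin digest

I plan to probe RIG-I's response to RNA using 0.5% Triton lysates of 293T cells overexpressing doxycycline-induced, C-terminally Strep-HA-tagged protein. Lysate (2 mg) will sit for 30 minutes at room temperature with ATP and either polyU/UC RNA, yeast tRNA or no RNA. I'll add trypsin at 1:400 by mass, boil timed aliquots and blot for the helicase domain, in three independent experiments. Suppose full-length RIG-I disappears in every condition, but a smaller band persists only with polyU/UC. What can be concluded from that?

Limited proteolysis is simplest with purified, uniformly folded protein and a stable ligand. A lysate adds competing substrates and nucleases, but these are shared across conditions. Loss of full-length RIG-I everywhere shows that trypsin was active, and tRNA controls for general effects of adding RNA. Degradation of polyU/UC would tend to erase protection, so it cannot readily explain a selectively persistent band.

The tagged, overexpressed protein might also fold differently from native RIG-I. To mislead here, however, it would have to acquire an RNA-selective resistant state that the native protein lacks. That is unlikely for a small terminal tag on protein made in human cells. Misfolded material would more probably be digested, or persist, regardless of the RNA added. Blotting for the helicase domain also means that loss of the tag does not affect detection.

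The result therefore supports the conclusion that polyU/UC, unlike tRNA, binds RIG-I and stabilises a trypsin-resistant, helicase-containing core. This fits the expected closure of the protein around an agonist RNA, with direct shielding by the RNA possibly contributing. The digest alone does not establish CARD release, ATP dependence or signalling, which would require domain-specific blots, omission of ATP and an interferon readout, respectively.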